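A protein described as disabled often has some activity left. Mouse fibroblasts immortalised with the viral protein large T are commonly treated as lacking p53, a regulator of the damage response. Yet severe, sustained DNA damage still switches on p53's target genes, probably because the protein is merely restrained. Calling that response p53-independent would mean trusting a label over a measurement.

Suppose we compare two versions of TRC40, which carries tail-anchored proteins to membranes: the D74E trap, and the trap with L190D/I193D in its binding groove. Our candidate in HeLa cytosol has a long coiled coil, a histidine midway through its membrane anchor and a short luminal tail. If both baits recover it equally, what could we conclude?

The comparison treats an altered component as a missing one, and whatever such a component still does gets credited to something else. Like the restrained p53, the groove is still there, so we could wrongly discard a real client as binding elsewhere. Unlike the fibroblast case, though, the exception follows the partner's identity rather than the strength of a stimulus.

These aspartates can change the groove's selectivity. Ordinary clients drop away, but golgins with a central transmembrane histidine remain, possibly accommodated by the negative charge. Equal recovery of our candidate therefore settles nothing. Add the opposite-charge mutant, D74E/L190K/I193K, and compare client signal per unit of bait with D74E. Loss with lysines would suggest charge-sensitive groove binding, while retention with both mutants would suggest another binding mode.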